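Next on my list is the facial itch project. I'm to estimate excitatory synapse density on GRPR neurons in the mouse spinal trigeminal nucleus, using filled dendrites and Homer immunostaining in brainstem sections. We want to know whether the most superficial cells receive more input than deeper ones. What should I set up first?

I know that many synapses on lumbar dorsal horn GRPR neurons stain very weakly for Homer amid better-stained neighbours. Trigeminal cells are an open question, so a bright section won't satisfy me. I'll stain fill-only tissue for Homer and glutamatergic boutons beside a filled population that stains reliably, choose bouton-facing spines with Homer hidden, and then score them. If both populations look poor, I'll fix the staining. If both are consistently clear, Homer stays. If mine are more often faint or blank, I'll switch to Cre-dependent PSD95-tagRFP and validate it there.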